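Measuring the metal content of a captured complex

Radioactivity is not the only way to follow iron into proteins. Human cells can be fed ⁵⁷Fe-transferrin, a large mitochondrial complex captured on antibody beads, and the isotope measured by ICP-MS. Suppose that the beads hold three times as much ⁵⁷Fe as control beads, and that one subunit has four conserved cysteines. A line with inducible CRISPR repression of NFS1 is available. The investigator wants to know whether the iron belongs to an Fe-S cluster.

Bead iron comes from both the complex and whatever sediments with it. Repressing a core assembly factor such as NFS1 overloads mitochondria with iron, which probably aggregates, so readings may rise even as a real cluster disappears. Instead, repress the ligating subunits, covering every cluster, and capture through another subunit. Confirm that lysate ⁵⁷Fe per milligram of protein is unchanged and that the bait is still recovered. Bead iron per milligram of input should then fall toward background. Experience varies between laboratories, so check control beads under NFS1 repression before relying on that line.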